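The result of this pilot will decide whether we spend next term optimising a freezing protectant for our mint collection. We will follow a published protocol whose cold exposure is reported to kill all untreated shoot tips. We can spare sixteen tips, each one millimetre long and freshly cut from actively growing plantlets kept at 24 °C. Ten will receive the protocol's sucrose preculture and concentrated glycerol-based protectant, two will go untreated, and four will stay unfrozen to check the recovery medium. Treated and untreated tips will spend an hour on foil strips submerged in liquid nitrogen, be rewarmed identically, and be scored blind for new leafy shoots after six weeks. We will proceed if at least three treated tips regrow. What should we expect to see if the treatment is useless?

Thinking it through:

An actively growing mint tip kept at 24 °C is mostly water and has no cold hardening. Without effective protection, that water crystallises inside the cells during cooling or rewarming and destroys their membranes. Foil cools a millimetre of tissue quickly, but not quickly enough to turn its dilute contents into glass. Nor could a tip escape the cold, since something that small reaches liquid nitrogen temperature within seconds and yours stay submerged for an hour.

Dead tips can remain green for a while, and a few surviving cells can form callus, so an early inspection might mislead you. New leafy shoots at six weeks require living, organised growth, however, and blind scoring leaves little room for wishful thinking.

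Two untreated tips could not establish a survival rate on their own, but here they are only checking an outcome that is already strongly expected. Even if one tip in twenty survived without protection, the chance of three or more among your ten would be only about one percent. Luck is therefore very unlikely to carry a useless treatment over your threshold.

In the other direction, poor recovery medium or damaging dissection could make a good protectant look useless, but your four unfrozen tips would then struggle too. With healthy recovery conditions, a treatment that rescues half of all tips would pass about 95 percent of the time. One that rescues only a fifth would usually fail, which is a reasonable trade when you are deciding whether to commit a term.

If the treatment is useless, you should expect no new shoots from the ten treated tips, none from the two untreated tips, and growth from all or nearly all four unfrozen ones. The frozen tips will most likely bleach or turn brown. I am very confident of that forecast, and three treated tips regrowing would be persuasive evidence of protection. Go ahead as planned.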